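Free peptide spiked into bacterial reactor fluid gives a clean chromatography peak, even when nearly all the real product goes undetected. That product, shed by cells with weakened outer membranes, probably sits inside acid-resistant vesicles. A method proved on accessible material can thus badly undercount material that is enclosed.

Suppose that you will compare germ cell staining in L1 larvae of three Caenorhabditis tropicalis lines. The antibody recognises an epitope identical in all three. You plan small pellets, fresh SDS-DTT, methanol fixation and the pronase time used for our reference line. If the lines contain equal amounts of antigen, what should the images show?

Only one sample vouches for access in all three. The reference line resembles the spiked peptide, while the others may keep their antigen shut behind the body wall. They could look dimmer or blank, suggesting a loss that isn't real.

This is untested in C. tropicalis, but C. elegans strains inexplicably range from 7 to 30 minutes in pronase, and some never open in that time. Reactor samples can be dissolved outright in detergent, whereas larvae must keep their anatomy, so proceed as follows.

1. Pilot each line separately, examining 1–2 µL of the digest every few minutes.
2. Stop each tube as fragments and single cells start rising, using 900 µL of L-15 with serum per 100 µL.
3. Confirm entry with a control antibody against somatic nuclei.
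4. Monitor every later tube likewise, and score no absences from larvae that stay intact.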